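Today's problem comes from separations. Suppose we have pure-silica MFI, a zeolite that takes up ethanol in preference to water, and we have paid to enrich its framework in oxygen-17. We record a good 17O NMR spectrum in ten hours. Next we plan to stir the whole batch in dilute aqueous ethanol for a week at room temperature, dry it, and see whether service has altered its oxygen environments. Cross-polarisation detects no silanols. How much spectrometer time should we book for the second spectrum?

Most of you would book ten hours again, reasoning that a hydrophobic solid keeps water out. But oxygen exchange does not need filled pores. A little water enters, probably gathering at defects, and framework bonds break and re-form. Our expensive oxygen leaves in the liquid, while diffraction and 29Si NMR may barely change.

So estimate the exchanged fraction, f = (x − x0)/(xw − x0). Here x0 and x are the framework's isotope fractions before and after, and xw is that of the excess water. For MFI stirred for a week, allow roughly a third. Signal per milligram falls to 1 − f, and the scans needed rise by 1/(1 − f)². Taking f = 0.35, we would need about 24 hours.

That is a rough guide inferred from label uptake in water, and ethanol may alter it. Put a small portion through the same stirring and drying, then compare mass-normalised, short-flip-angle 17O intensities against a known standard. Better still, run the separation on unlabelled powder and keep the labelled batch dry.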